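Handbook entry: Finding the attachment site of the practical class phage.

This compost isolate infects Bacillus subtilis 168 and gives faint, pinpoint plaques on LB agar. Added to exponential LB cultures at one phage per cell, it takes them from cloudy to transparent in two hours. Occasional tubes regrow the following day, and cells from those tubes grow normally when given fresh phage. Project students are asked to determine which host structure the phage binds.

A hasty report would call any mutated gene the receptor, although resistance can also act after binding. The medium needs no change. It becomes a problem when cells display so little receptor that sensitive survivors swamp the mutants, but here LB cultures clear and the regrowth is resistant.

1. Work in LB throughout, because it already supports selection. Medium effects are inconsistent between labs, so confirm clearing with a parent control in each run.
2. Fill 90 wells with N exponential cells and 10⁸ PFU in 200 µL, then seal and shake at 37°C. Try 10⁴–10⁵ cells first.
3. Count clear wells, K, and calculate mutant frequency as −ln(K/90)/N. Adjust N until K is 20–80, where the estimate is informative.
4. Streak survivors from separate cultures three times to obtain pure, independent clones. Retest them and sequence them with the parent to exclude existing variants.
5. Measure unbound phage after ten minutes at 0.01 phage per cell, since receptor mutants should bind almost none.
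6. Complement the gene, because restored adsorption and plaquing establish the cause.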